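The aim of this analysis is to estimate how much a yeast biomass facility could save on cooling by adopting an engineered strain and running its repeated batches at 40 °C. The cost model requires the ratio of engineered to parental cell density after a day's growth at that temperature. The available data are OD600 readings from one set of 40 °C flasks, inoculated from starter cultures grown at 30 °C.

The existing readings will not supply the ratio, because a heat advantage may emerge only after a day or two, and missing it would understate the savings. Instead, five lineages per strain will be grown at 40 °C, measured every 24 hours, and diluted each time to OD600 0.1 in fresh medium. The series will last seven passages, or longer if either strain has yet to level off. Each lineage's final three stable densities will be averaged, and the ratio of the strain means, with its uncertainty across lineages, will enter the cost model.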